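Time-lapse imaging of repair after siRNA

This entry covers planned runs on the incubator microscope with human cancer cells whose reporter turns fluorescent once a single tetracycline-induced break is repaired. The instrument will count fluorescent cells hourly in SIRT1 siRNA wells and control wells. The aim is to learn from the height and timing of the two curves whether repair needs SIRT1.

Pair each run with dishes for chromatin immunoprecipitation (ChIP). At an engineered break in human breast cancer cells, SIRT1 knockdown can look strong on a western while substantial signal remains at the break, with recruitment only reduced or delayed. Even finely sampled, identical curves therefore leave the requirement open. The doses and times below are starting values.

1. Transfect wells and dishes with 25 nM targeting or non-target siRNA on three consecutive days. Treating them together lets the chromatin represent the imaged cells.
2. On day four, add 1 µg/ml tetracycline for 4 hours, wash it out and begin imaging. Leave one set uninduced to define background.
3. Harvest the uninduced dishes, and induced dishes at 0, 4, 16, 24 and 48 hours after washout. The full series matters most, because one early sample makes late recruitment look like none.
4. Crosslink at room temperature with 0.5 mM disuccinimidyl glutarate for 30 minutes, then 1% formaldehyde for 10 minutes. The first reagent helps retain proteins held on chromatin through other proteins.
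5. Sonicate and blot a portion for SIRT1 and acetyl-p53 K382. This documents bulk loss of protein and activity in the very material used for ChIP.
6. Immunoprecipitate SIRT1 and its substrate mark H4K16ac, quantify DNA near the break, and normalize to input. These readings show the local occupancy and acetylation that blots miss.
7. Plot both against the fluorescence curves. Look for clear recruitment in non-target cells, since an empty knockdown trace means nothing without it.
8. Sign off unchanged repair, within the imaging assay's sensitivity, when controls recruit and knockdown cells show no recruitment at any time. Where recruitment persists, log the requirement as unresolved and try a knockout or degron first, booking another imaging run with the same ChIP series.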